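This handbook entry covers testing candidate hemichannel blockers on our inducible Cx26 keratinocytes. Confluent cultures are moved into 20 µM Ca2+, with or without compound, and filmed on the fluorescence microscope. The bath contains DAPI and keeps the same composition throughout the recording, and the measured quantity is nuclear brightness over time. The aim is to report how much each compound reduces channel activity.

A 20 µM bath is a concern when keratinocytes are scored by their integrated Ca2+ response after Ca2+ is restored. Most of that score comes from a delayed wave, which excessive deprivation can abolish. Here the signal is DAPI accumulating in nuclei, and Ca2+ is never restored. No wave contributes to the measurement, so keep the 20 µM bath and measure uptake as usual.

1. Induce expression for about 24 hours. Prolonged expression of leaky channels kills cells, and dead cells stain regardless of hemichannel activity.
2. Prepare vehicle, candidate, uninduced and 100 µM flufenamic acid cultures, adding a selective blocker if available. These controls establish how much uptake depends on the connexin.
3. Rinse into the low-Ca2+ bath and give every compound the same pretreatment time. Leftover growth medium can add enough Ca2+ to reduce opening.
4. Introduce the same DAPI concentration in every dish and image at regular intervals. Hold temperature and exposure constant, because both affect the apparent rate, and keep the nuclei below camera saturation.
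5. Exclude damaged cells and nuclei that are intensely stained from the outset, applying one rule to all dishes. Their dye probably entered through broken membranes.
6. Subtract background, average the nuclei in each culture, and fit a slope to the early, linear part of the trace. Later points can flatten as binding sites fill.
7. Calculate fractional inhibition as 1 − (treated slope − uninduced slope) / (vehicle slope − uninduced slope). The subtraction removes uptake through other routes.
8. Repeat with independent cultures and report their spread, since nuclei sharing a dish are not independent replicates.

Accept the run when vehicle cultures take up dye clearly faster than the uninduced and blocked controls. A lower slope with a candidate can then be read in the ordinary way, as reduced dye entry through hemichannels.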